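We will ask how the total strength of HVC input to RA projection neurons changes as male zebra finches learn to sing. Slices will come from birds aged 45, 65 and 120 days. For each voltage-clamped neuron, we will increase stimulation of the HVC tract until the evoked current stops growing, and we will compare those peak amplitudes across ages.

A pilot will fix the cutting plane first, because straight parasagittal slices may underestimate maximal current relative to a 26° tilt, by an unknown amount. A few 65-day birds will each supply one straight and one tilted hemisphere, with side and cutting order alternated. Using an identical electrode search, we will measure maximal and single-fiber currents in several neurons per slice. Consistently larger maxima with similar single-fiber currents will mean more inputs recruited. If tilting brings no gain, we will verify its direction before choosing. The plane that recruits more will then serve for all three ages.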